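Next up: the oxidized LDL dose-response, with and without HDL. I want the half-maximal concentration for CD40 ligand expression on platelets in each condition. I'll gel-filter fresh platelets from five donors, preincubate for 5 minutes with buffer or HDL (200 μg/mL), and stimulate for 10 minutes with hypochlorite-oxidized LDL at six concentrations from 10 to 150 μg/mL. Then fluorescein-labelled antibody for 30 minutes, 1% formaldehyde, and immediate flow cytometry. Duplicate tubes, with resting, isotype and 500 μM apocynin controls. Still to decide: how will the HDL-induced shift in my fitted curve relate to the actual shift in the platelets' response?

The fitted shift should track the real one in direction and approximate size, within donor scatter. If HDL doubles the oxidized LDL needed for a half-maximal response, I should see about a doubling.

The antibody only sees CD40 ligand still on the surface, so could shedding fake a shift? The ligand appears within minutes and is cleaved over tens of minutes to hours, so some will be lost in the 40 minutes before fixation. Both arms share that interval, though, and I have no particular reason to expect HDL to speed cleavage. Even if it did, losing a constant fraction at every dose would lower the curve's height and leave its midpoint in place. Moving the midpoint would take a substantial extra loss that varied with both HDL and dose, which is unlikely here.

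I'll keep the protocol, average the duplicates and fit each donor's two curves with separate maxima, reading midpoints where the plateau is defined. The shift will be reported as the geometric mean of the five paired half-maximal concentration ratios, with its confidence interval.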